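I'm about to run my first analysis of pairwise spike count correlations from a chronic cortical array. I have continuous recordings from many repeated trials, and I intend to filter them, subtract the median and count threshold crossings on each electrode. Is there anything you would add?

Add spatial whitening just before thresholding. Median subtraction leaves correlated background that can produce simultaneous, normal-looking crossings hundreds of micrometres apart, inflating correlations.

Diagonalize the channel covariance as EΛEᵀ and multiply your preprocessed voltages by E(Λ + εI)^(−1/2)Eᵀ, with ε small. Use that output to locate events beyond 3σ. Rebuild the matrix from the unwhitened voltages with those events left out, apply it to the complete recording, and begin with a −6σ threshold.

Evidence remains limited, so verify that coincidences within ±0.5 ms approach chance without much loss of spikes.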